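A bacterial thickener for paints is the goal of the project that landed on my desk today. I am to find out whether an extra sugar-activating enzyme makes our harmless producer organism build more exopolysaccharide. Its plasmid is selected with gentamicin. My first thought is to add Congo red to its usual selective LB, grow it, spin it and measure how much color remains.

The supernatant fades whenever dye reaches the pellet, whether bound to polymer or simply insoluble. Gentamicin precipitates Congo red in LB, so my first idea risks counting precipitate as thickener. The evidence is informal bench observation in Pseudomonas aeruginosa assays, but I would be mixing the same ingredients and will assume it applies.

I will use gentamicin only to maintain the plasmid. The producer, its vector control and the cell-free reference all go into dyed LB without it, and the dye-free background culture gets none either.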